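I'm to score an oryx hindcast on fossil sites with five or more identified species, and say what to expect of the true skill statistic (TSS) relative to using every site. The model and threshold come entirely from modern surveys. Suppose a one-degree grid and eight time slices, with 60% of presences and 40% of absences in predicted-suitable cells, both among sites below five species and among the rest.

Leakage from the test fossils isn't a concern, since training uses only living animals. I am throwing material away, though, which misleads when the discards are distinctive. Discarding a medium-speed pellet from infected leaves loses most recoverable vesicle cargo, probably because it travels in larger compartments.

The fossil equivalent requires poor sites to fall disproportionately in predicted-unsuitable cells, so that dropping them costs true negatives and can drag TSS down. Here the shares match within each class. Sensitivity is 0.60 and specificity is 0.60 on either side of the cutoff.

I'll apply the usual filter, report the remaining counts, and expect an unchanged TSS of 0.60 + 0.60 − 1 = 0.20.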